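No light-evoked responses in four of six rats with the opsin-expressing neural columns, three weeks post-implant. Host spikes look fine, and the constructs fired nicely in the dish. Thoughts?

My first bet is that too few living graft neurons are within reach of the electrode and light, through either poor survival or misplacement. Host spikes show that the recording works, and the two responders suggest the approach does too, but neither tells you the state of the other four grafts.

Before sacrificing any, rule out light delivery, as it is quickest to fix. Measure the output through a matching fibre, and test a responder in the same session. For ChR2, try 470 nm pulses of 5 to 10 ms at 1 Hz, stepping from 1 to 10 mW at the tip. Blue light is useful over only about 0.5 to 1 mm, so a small offset matters. Average a few hundred trials and examine multiunit activity and field potentials, moving the probe in 100 µm steps if you can. Be wary of signals locked exactly to light onset and offset, which may be photoelectric artefacts.

If you are recording host neurons downstream, immature connections become the leading explanation, because three weeks is early, especially for human cells. Retest at six to eight weeks, or later for human grafts. Check latencies in your responders too: reliable spikes within a few milliseconds suggest direct activation, while later, variable ones suggest synaptic drive.

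If they stay silent with verified light, perfuse one or two, marking the recording site first, and keep the rest for retesting. Section along the column and stain for the opsin's tag, an independent graft marker, a neuronal marker and Iba1. Thin sectioning can pull out the core, so use thick, cleared slabs if you can. A truly empty or inflamed column points to death or rejection, so shorten the time in the needle and review immunosuppression, particularly for xenografts. Healthy, expressing neurons far from the tracks mean a targeting problem, best fixed by mounting the fibre and electrode together on the graft's trajectory. Surviving neurons without opsin suggest silencing, which calls for checking age-matched cultures and possibly changing the promoter. If cells and axons are bunched lengthwise, brain may have entered an open needle during descent and compacted them. Confirm that in a day-zero implant, then cover the loaded needle with a sealed, pre-slit sheath, torn open at depth before retracting over a stationary plunger.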